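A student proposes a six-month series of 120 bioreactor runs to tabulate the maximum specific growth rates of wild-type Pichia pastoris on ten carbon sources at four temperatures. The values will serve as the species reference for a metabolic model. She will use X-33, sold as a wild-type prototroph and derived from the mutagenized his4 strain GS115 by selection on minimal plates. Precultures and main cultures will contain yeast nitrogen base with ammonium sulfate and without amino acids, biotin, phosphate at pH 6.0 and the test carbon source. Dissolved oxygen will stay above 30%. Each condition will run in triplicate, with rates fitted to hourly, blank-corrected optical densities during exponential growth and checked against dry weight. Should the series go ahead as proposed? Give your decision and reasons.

Let's see what could make these rates wrong. Oxygen limitation is unlikely above 30% saturation. Optical density can drift with cell size across carbon sources, but the dry weights cover that. Precultures contain the test substrate, so adaptation should be largely complete, and the medium supplies nitrogen and biotin at a sensible pH. I expect she would measure X-33 accurately.

But does X-33 stand for the species? Its parent was mutagenized, and selecting for growth without histidine would not remove mutations elsewhere. Any of those could affect one substrate or temperature while leaving ordinary growth on glucose looking normal.

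Then there is the selection itself. A colony on a minimal plate shows that the cell makes enough histidine to grow, which is a weaker claim than making enough to grow at full speed. If the restored function is partial, histidine supply could set the ceiling in her amino-acid-free medium. That would compress the differences among the best substrates, and a marginally stable enzyme would distort the temperature response too. I don't know that X-33 has this defect, but nothing stated excludes it, and triplicates would reproduce it faithfully.

Could she simply add histidine throughout? That would change the medium being modeled and leave the other mutations in place. Could a quick comparison clear X-33? Only under the conditions compared, and she needs forty. Changing strains is easier, since nothing in her purpose requires this one. I know that the unmutagenized ancestor, NRRL Y-11430, also held as CBS 7435, is available from culture collections, and obtaining it costs little against six months of reactor time.

I am unsure how large the bias would be, but quite sure it is not worth building into a species reference. The series should not go ahead with X-33. She should run the same design with the unmutagenized ancestor and name that strain in the table.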